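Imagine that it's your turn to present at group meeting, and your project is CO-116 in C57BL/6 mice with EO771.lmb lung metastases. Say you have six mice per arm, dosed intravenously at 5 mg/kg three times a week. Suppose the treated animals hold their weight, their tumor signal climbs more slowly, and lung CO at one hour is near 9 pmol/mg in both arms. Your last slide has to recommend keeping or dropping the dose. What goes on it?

A hurried slide would say, "No delivery, drop the dose," and it could throw away a working treatment. In these animals, slower growth and unchanged lung CO can go together. Most likely, the CO that mice make themselves varies enough to cover a small, passing addition, though that explanation isn't proven.

Ask what your assay could have seen. You need 16 times the squared ratio of standard deviation to difference. With a standard deviation of 1.5 and a rise of 1 pmol/mg, that comes to 36 animals per arm. Six cannot rule such a rise out.

Now ask what your tumors tell you. Make sure the comparison arm got the matched CO-depleted product. Regress log signal on day, treatment and day×treatment, with generalized estimating equations clustered by mouse. That last term measures how much treatment changes the growth rate. You want a worthwhile reduction, a 95% interval entirely below zero, and lung sections that agree.

With those in hand and weights steady, your slide should say, "Keep the dose."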